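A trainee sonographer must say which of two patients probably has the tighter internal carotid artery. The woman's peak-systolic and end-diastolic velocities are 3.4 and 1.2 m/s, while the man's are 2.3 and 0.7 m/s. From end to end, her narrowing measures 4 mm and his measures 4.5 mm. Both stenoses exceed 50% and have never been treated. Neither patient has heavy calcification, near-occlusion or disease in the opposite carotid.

Question 1. Under what circumstances can a faster carotid jet give a false impression of a smaller lumen?

Answer. This can occur when stenoses of at least 50% differ in length and reach about 7 mm or more. Longer ones then tend to show higher velocities at equal area, and velocity should be interpreted against length divided by area.

Question 2. Does that concern apply to this pair?

Answer. It does not. At 4 and 4.5 mm, both lesions fall well below the range in which length appears to matter, and they are almost equally long. The cutoff is approximate and laboratories disagree about the effect, so check it against reference imaging before applying it to longer lesions. Here, extra length cannot explain the woman's faster jet.

Question 3. What should the trainee report?

Answer. The trainee should read the velocities in the ordinary way, using the laboratory's usual criteria without adjustment. The woman probably has the tighter artery, because both her systolic and diastolic velocities are clearly higher.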